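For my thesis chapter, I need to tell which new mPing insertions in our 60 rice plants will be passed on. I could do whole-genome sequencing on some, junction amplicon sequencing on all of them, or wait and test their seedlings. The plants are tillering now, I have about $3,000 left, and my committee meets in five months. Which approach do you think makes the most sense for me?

I would run junction amplicon sequencing on all 60 now, looking for insertions shared by separate tillers, then confirm selected ones in seedlings by PCR. Only progeny prove transmission, since even a strong leaf signal can be somatic. Seed is probably two to three months away, so this should just fit.

1. This week, tag two or three tillers per plant, on opposite sides, and sample each separately. Include the parental line to exclude existing insertions.
2. Sequence two libraries per plant, from different tillers, aiming for 100,000 to 200,000 reads each. Allow roughly $1,500, but get a quote first. If that costs too much, pool in an 8 by 8 grid, using one tiller for rows and another for columns, and sequence those 16 libraries more deeply.
3. Choose 20 to 30 new insertions found above background in both tillers, your best predictor. Accept weak and one-ended sites, because junctions can amplify very unequally, though each usually behaves consistently between libraries. Confirm in the individual tillers. Flanking primers work well because mPing adds only about 430 bp.
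4. Bag the tagged panicles before flowering and harvest them separately. Break dormancy by holding dried seed at 50°C for about five days.
5. Test 12 to 16 two-week-old seedlings per selected plant, including some weak and one-ended calls to check your filter. About three quarters should carry an insertion that was heterozygous throughout the parent, whereas sectors give fewer.

If flowering runs late, present the tiller results as predictions, with progeny tests underway. If it comes early, sequencing seedling pools directly is better and also catches late insertions. Whole-genome sequencing is worthwhile only if you also need other variants.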